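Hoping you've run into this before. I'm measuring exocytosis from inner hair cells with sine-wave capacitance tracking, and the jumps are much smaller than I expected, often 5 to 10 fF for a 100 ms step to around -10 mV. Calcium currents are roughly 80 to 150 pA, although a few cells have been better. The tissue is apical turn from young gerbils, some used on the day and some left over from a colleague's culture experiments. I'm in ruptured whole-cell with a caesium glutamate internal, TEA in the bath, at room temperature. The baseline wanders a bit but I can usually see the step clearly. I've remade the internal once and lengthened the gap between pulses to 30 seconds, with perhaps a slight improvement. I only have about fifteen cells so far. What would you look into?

I'd first split the cells by fresh versus cultured tissue and by age. Cultured hair cells can lose calcium current and synaptic function, particularly if taken after hearing onset at about P12, while immature cells release less for a given calcium entry. Even post-hearing gerbil cells that still patch well revert to immature potassium currents over several days in ordinary medium. Whether release also reverts is uncertain, so ask your colleague about days in culture, medium and drugs. Your jumps are lowish, but plausible at room temperature, so the fresh cells may be fine.

Plot each jump against integrated calcium charge. If both are small together, look at tissue health and rundown. Normal charge with little release points to temperature, buffering or washout.

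Next, use only fresh tissue of one age, say P18 to P21, within two hours of dissection. Warm the bath to 35 to 37°C, which should increase both current and release. Check your EGTA, since 5 to 10 mM suppresses sustained release, and use 0.5 to 1 mM with fresh MgATP and GTP. Run a quick current-voltage curve and step to the peak, remembering that glutamate gives a junction potential of over 10 mV. Keep the 30 second gaps.

If responses fade within minutes of break-in, switch to perforated patch with about 250 µg/ml amphotericin B. Raising calcium to 5 mM is a useful positive control.

For the drift, keep the bath shallow, coat the pipettes and subtract the prepulse slope. Skip the first 50 ms or so after repolarisation, when tail conductances distort the estimate.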